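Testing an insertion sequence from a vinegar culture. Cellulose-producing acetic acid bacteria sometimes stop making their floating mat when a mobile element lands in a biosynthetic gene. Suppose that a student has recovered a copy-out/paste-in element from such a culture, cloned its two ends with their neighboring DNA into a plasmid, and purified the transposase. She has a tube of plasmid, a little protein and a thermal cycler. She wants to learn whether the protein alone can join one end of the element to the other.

Her most consequential choice is the shape of the donor. Plasmid isolated from bacteria is mainly supercoiled, and it is tempting to use it directly because supercoiling assists end pairing in several transposition systems. Yet a copy-out/paste-in enzyme can favor linear DNA when forming its Figure-eight intermediate and supercoiled DNA when integrating. Topology must be chosen for each step separately.

She should begin by cleaving the plasmid at a unique backbone site that leaves the ends and neighboring sequences whole. This has to precede the transposase incubation, since the aim is to change the substrate on which the enzyme acts. The linear molecule is her principal donor, and an equal quantity of supercoiled plasmid provides the comparison. A linear molecule with a single end and a reaction without active enzyme reveal false signals.

She then adds transposase at a submicromolar concentration, to limit aggregation, and follows the reaction over time. Metals and temperature are worth exploring only after topology. When the reactions have been stopped, she cleaves the supercoiled sample as a precaution against unequal amplification.

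Because few molecules react, she detects them by PCR with primers directed outward through the ends. Primers lying 100 and 150 base pairs from the tips yield 250 base pairs plus a short spacer. She clones the product and sequences a few dozen colonies, since authentic junctions may be outnumbered. Either end can attack the other, and the spacer identifies the recipient because it comes from that end's flank.

If neither donor yields junctions, integration of precleaved end oligonucleotides into supercoiled target offers an independent check on the protein. These oligonucleotides must span the full subterminal binding site.

The preference for linear donor is established only for one enzyme in vitro, and its size and cause are unknown. She can examine it by adding a relaxed circle and measuring all three forms with quantitative PCR.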